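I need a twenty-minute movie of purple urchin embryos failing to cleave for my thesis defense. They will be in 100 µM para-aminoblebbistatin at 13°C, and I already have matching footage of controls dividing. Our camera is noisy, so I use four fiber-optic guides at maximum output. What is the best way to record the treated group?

A movie shot that way could make an effective inhibitor look useless. Even though the drug is called photostable, 5–7 minutes under those guides can lift the arrest, and embryos may finish dividing on camera while still in the solution.

Store the culture under foil. Switch off the guides and film a small aliquot with dim transmitted light, shuttering between frames. Because the safe exposure is unknown, finish by comparing the filmed embryos with treated siblings kept dark at 13°C. If yours furrow more, reduce the light and reshoot with a fresh aliquot.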